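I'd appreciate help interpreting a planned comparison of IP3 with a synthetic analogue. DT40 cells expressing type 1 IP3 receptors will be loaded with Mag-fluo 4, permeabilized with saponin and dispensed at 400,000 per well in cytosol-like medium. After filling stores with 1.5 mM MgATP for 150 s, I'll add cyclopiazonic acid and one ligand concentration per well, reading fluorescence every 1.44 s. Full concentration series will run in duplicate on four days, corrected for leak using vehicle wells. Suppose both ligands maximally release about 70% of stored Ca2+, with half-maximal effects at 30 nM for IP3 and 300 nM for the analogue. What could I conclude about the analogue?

Several reagents have secondary effects. Saponin can make stores leaky, cyclopiazonic acid and its solvent expose or add to leak, and Mag-fluo 4 buffers some Ca2+ and can enter IP3-insensitive compartments. ATP also sensitizes the receptor. These influence absolute values, but both ligands share them and vehicle wells correct the leak, so they are unlikely to create a tenfold difference.

Well averaging could conceal whether every cell releases 70% or 70% of cells empty completely. That would matter to the comparison only if the ligands recruited different cells, which is unlikely with one receptor subtype in one suspension.

Store depletion imposes a more relevant limit. With pumps blocked, a ligand that opens channels less effectively can still drain the whole sensitive pool, so equal maxima need not mean equal efficacy.

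The analogue is therefore an agonist about tenfold less potent than IP3 under these conditions, and it produces the same maximal release. It behaves as a full agonist in this assay, although the shift could reflect weaker binding, weaker channel activation or both. Initial release rates at saturating concentrations, if resolved, and binding measurements in the same medium would help separate those explanations.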